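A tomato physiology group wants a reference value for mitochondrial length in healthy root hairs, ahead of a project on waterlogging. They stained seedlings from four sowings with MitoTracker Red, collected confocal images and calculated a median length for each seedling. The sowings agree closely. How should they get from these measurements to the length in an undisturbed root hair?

Write measured length as L × (1 + b) + noise, where L is native length and b is fractional staining bias. Averaging sowings shrinks only the noise, so L must come from unstained plants expressing a mitochondrial fluorescent protein.

In Arabidopsis, MitoTracker Red can make mitochondria look larger and more elongated than such reporters do. Evidence is thin and may not transfer to tomato, so stain some reporter seedlings, mock-stain others, and estimate b = stained length / mock length − 1 in the reporter channel. The dye may still reveal a strong waterlogging effect between identically stained groups.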